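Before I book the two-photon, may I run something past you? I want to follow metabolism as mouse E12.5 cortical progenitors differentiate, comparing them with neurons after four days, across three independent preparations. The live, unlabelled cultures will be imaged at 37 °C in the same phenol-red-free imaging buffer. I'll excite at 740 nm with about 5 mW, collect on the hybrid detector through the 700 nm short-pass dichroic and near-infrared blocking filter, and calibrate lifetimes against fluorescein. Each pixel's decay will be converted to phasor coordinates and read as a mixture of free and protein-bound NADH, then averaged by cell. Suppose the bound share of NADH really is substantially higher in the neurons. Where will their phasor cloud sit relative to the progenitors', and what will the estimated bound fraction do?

My first question is whose photons reach the detector, since without an emission band-pass it will collect flavins as well as NADH. At 740 nm both are excited, but cellular NAD(P)H is roughly a hundred to a few hundred micromolar, while flavins are generally less abundant and often strongly quenched by their proteins. I would expect NAD(P)H to supply most of the light. Embryonic cells cultured for four days should have little lipofuscin, and there is no appreciable fibrillar collagen to generate second harmonics. To reverse a substantial NADH shift, another emitter would need a large, opposing change between the cell types, which seems unlikely. NADPH will contribute, but mainly affects the absolute calibration.

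Next I compare brightness. Free NADH lives about 0.4 ns and bound NADH roughly 2 to 3.4 ns, so a bound molecule gives perhaps five to eight times more photons. Could the reading saturate? Using 3.4 ns, an illustrative rise from 20% to 40% bound molecules raises the bound photon share from about 68% to 85%. That is compressed but readily measurable, especially after averaging by cell. At a typical 80 MHz, the 12.5 ns between pulses accommodates these decays, and about 5 mW with ordinary scanning should give little damage or detector pile-up.

I therefore expect the neuronal cloud to shift towards longer lifetimes, along the mixing line away from free NADH and towards bound NADH. At 80 MHz, those endpoints lie near (g, s) = (0.96, 0.19) and (0.25, 0.44), so neurons will sit to the left and slightly higher. My example would move from about (0.48, 0.36) to (0.36, 0.40). The estimated bound fraction will rise, though it is a share of photons unless corrected for brightness. I would go ahead and book the microscope.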